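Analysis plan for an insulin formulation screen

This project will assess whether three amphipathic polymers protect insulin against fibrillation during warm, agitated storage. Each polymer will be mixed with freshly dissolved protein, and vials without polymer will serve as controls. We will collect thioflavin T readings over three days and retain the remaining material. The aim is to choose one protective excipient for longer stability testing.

No polymer will advance on low fluorescence alone. An additive that binds fibrils may obstruct the dye, so ranking by signal could favor an excipient that merely conceals aggregation. Aβ42 can form abundant, weakly fluorescent fibrils in non-ionic amphipol. Whether insulin does so with our polymers is unknown and will be checked directly.

Once the controls have fibrillated, we will sample all formulations at the same time for negative-stain electron microscopy. We will compare fibril abundance across several fields, using grids of each polymer alone to recognize its particles. A dim formulation containing abundant fibrils will be classified as showing dye interference. A dim formulation without fibrils will proceed to size exclusion chromatography and limited proteolysis to identify its soluble species.

For numerical ranking, we will pellet the aggregates, measure insulin by HPLC, and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration).

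We will also add each polymer to preformed fibrils. An immediate signal loss beyond dilution will suggest interference, but a steady signal will not exclude coating during growth.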